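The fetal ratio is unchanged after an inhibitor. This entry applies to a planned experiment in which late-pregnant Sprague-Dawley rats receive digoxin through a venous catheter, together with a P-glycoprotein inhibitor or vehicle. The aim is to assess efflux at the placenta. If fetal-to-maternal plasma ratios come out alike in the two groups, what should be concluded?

A substrate can reveal P-glycoprotein at one barrier and miss it at another. In late-pregnant FVB mice, deleting the pump boosts digoxin's maternal brain ratio roughly fortyfold and paclitaxel's fetal ratio several-fold, yet digoxin's fetal ratio hardly responds. Whether rats share this behavior is uncertain, but if they do, you could mistake an active placental pump for an idle one.

Validate the probe before drawing a conclusion. Infuse digoxin to a plateau in a few vehicle-treated and fully inhibited rats at the same gestational stage. Collect maternal brain along with both plasmas, and divide the brain and fetal concentrations by the maternal plasma concentration. Then act on the pattern.

- If neither ratio increases, troubleshoot the inhibition and the assay.
- If the fetal ratio increases several-fold, digoxin detects the placental pump in your model, so keep it.
- If only the brain ratio jumps, try paclitaxel first. Confirm that inhibition raises its fetal ratio in your rats, and then adopt it for the main experiment.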